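Reverse-transcription qPCR on sorted thymus cells is meant to reveal which cells make a transgene's protein. In one mouse line it flags surprisingly many types. A possible reason is that it detects noncoding RNA from the opposite strand as readily as the true message.

More generally, an assay that adds two sources together will exaggerate whichever one we assume it measures.

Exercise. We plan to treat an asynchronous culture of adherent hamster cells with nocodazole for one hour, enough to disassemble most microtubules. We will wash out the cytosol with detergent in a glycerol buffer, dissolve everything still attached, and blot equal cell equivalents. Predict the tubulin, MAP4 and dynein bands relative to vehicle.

Solution. Dissolving the residue erases location, much as ordinary qPCR erases strand identity. Protein from microtubules corresponds to the message, and protein from nuclei to the opposite strand. Predicting that all three bands fall assumes that the second source stays constant under the drug.

For dynein in human cells, that assumption fails. It rises in the residue with dynactin, BICD2 and LIS1, seemingly because the nuclear envelope recruits them and resists extraction. This could be mistaken for tighter binding to surviving microtubules.

Expect tubulin and MAP4 to fall, and judge the treatment by them. Dynein may well rise, since its band records gains minus losses, but the balance can vary with cell type and cycle stage. Check by imaging treated and control cells before and after extraction. Relocation should appear as a brighter nuclear outline that survives detergent.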